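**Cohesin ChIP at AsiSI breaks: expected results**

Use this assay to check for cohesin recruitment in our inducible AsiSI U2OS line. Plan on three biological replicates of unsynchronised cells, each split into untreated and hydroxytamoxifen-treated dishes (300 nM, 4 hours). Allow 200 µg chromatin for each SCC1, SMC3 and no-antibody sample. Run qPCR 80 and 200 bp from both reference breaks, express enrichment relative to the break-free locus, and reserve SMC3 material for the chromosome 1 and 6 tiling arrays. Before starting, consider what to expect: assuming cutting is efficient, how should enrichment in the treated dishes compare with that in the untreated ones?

I'll start with the amounts. Taking 200 µg of chromatin as DNA, and roughly 10 pg per U2OS cell, each sample represents about twenty million cells. Even 0.01% recovery leaves thousands of copies of a locus, enough for qPCR, although the arrays will need amplification. Induced cutting starts within roughly an hour and cohesin binds within minutes to tens of minutes, so four hours allows accumulation. A hundred or so breaks will hardly deplete a pool of roughly a hundred thousand complexes.

I wonder whether unsynchronised cultures will dilute the signal if loading favours G2. Roughly half the cells should be in S or G2, with perhaps a fifth in G2 alone. A fivefold local increase restricted to those populations would average about threefold or 1.8-fold, respectively. To erase the difference, recruitment would have to be both weak and narrowly restricted. Human cohesin associates with chromatin throughout interphase, so I expect at most a smaller effect in the same direction.

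Could resection remove the template at 80 and 200 bp? It affects only a fraction of copies at any time and leaves one amplifiable strand. That could trim the signal, but is unlikely to cancel recruitment.

I therefore expect higher SCC1 and SMC3 enrichment in the treated dishes at both breaks and both distances, relative to the break-free locus. The increase should be modest, around twofold as a rough estimate, with no-antibody samples staying near background and the arrays showing a local gain around cut sites.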